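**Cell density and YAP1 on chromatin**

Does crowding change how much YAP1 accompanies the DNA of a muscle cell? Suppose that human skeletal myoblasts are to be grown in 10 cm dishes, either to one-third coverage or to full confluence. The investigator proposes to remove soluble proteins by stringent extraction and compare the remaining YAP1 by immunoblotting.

The outcome depends mostly on what happens before the cells are opened. YAP1 does not stay with the DNA when these cells are extracted in RIPA, so a real density difference can vanish during preparation. Loose attachment to chromatin is one possible reason. Prior crosslinking with dithiobis(succinimidyl propionate), abbreviated DSP, retains the protein.

**Crosslinking.** Incubate rinsed, intact monolayers at room temperature for 30 minutes with 1 mM DSP in 6 mL PBS. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes. Prepare DSP-free controls at both densities.

**Extraction.** Add 400 µL of lysis buffer (50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS) containing 6 M guanidine hydrochloride, plus RNase and protease inhibitors. Most protein, actin included, dissolves. Sediment the remainder at 15,000 × g for 10 minutes and wash it in five changes of 400 µL PBS.

**Release.** Disperse the pellet by sonication in 100 µL of lysis buffer, omitting guanidine. Treat with micrococcal nuclease and 2 mM CaCl₂ (37°C, 30 minutes), then centrifuge (20,000 × g, 30 minutes). Run both fractions in sample buffer containing DTT, which breaks the crosslinks.

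**Interpretation.** Histones stay in the pellet, while retained YAP1 divides roughly equally between the fractions. Sparse cultures release more YAP1 than dense ones, but they release more DNA as well, so a stronger band does not establish greater occupancy. The extract also carries cytoskeletal and mitochondrial proteins, and possibly trapped free YAP1. A conclusion about binding requires a mock digest and ChIP-qPCR.

A simple nuclear-to-cytoplasmic shift can be measured by standard fractionation, which works in several cell types. Experience differs from one laboratory to another, so confirm the shift by staining sister cultures. For the stringent extraction proposed here, crosslink sparse and confluent dishes alike before adding lysis buffer.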